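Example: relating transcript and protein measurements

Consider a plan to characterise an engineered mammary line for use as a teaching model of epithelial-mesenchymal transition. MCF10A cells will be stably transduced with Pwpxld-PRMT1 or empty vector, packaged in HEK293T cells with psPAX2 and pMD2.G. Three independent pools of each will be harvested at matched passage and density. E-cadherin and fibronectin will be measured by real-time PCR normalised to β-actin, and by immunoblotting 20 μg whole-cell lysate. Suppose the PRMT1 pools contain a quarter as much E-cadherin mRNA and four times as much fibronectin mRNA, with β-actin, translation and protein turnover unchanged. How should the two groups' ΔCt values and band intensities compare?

With amplification close to a doubling per cycle, a fourfold change in transcript moves Ct by two cycles. Since β-actin is unchanged, that shift passes directly into ΔCt. Stable pools should also be near steady state, so unchanged translation and turnover make protein abundance proportional to mRNA.

The handling step most able to disturb this is harvesting. Trypsin and EDTA detach cells, but calcium removal also exposes E-cadherin to cleavage, and trypsin digests surface fibronectin. MCF10A cells need fairly long trypsinisation, so losses could be substantial and unequal if one group detaches sooner. Nothing in your plan requires this, however, and lysing washed cells directly on the dish avoids it.

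Fibronectin is also secreted, so discarding the medium removes some, while mild detergent leaves assembled matrix behind. Conversely, horse serum can supply fibronectin that some antibodies recognise. Losing the same fraction from both groups preserves the ratio, and erasing the increase would require the PRMT1 cultures to retain only a quarter as large a share. Nothing given suggests that. Washing and scraping into SDS buffer should keep these effects modest.

PRMT1 expression may exceed anything found in a tumour, which would matter for a claim about its natural role in cancer. It has no bearing on this calculation, where the transcript changes are given and translation and turnover are fixed.

Taking ΔCt as target minus β-actin, the PRMT1 pools should have an E-cadherin ΔCt about two cycles higher and a fibronectin ΔCt about two cycles lower than the vector pools, giving ΔΔCt values of +2 and −2. Within the blot's linear range, their E-cadherin band should be about a quarter as intense and their fibronectin band roughly four times as intense, with equal β-actin bands.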